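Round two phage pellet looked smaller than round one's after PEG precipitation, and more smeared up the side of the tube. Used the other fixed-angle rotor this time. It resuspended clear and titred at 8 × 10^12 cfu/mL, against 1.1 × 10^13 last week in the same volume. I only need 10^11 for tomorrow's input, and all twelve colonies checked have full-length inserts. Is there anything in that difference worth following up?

No, that's a good prep. A difference of about 1.4-fold is within the normal scatter of a colony titre, and the smear fits the rotor change, since the angle affects where the pellet lands and how big it looks. Clear resuspension and twelve full-length inserts out of twelve are just what you want.

Keep it at 4°C overnight and use 12.5 µL for tomorrow's 10^11 input. Whenever you use that rotor, rinse the resuspension buffer down the outer wall of the tube to collect the smear.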